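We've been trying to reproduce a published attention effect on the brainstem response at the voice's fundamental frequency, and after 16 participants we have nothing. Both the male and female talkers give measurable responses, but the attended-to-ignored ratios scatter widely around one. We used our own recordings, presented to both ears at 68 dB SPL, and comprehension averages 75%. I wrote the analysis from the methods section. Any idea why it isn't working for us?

My best bet is that any true effect is too small for your ratios to reveal, and you may have done nothing wrong. Attentional modulation of the brainstem response to continuous speech remains uncertain. Responses at the fundamental can also include a cortical contribution, especially for voices near 100 Hz, so a published effect may depend on the talker. Measurable responses to both voices suggest your level and basic processing are fine.

Noisy ratios are the first thing I'd fix, because a small denominator produces wild values and picking each condition's maximum adds bias. Choose one latency per talker from the pooled conditions, usually around 8 to 10 ms, and analyze paired amplitude differences for the same voice attended and ignored. Then compare odd and even trials within one condition. If they scatter as much as your attention contrast, measurement noise explains the spread.

Also check whether identical passages served as attended and ignored speech, in your design and the original. Different stories from one narrator can give different response sizes regardless of attention, which could add scatter, hide an effect or create one. If yours differed, compare them during passive listening, and in future present each passage once attended and once ignored, counterbalancing order.

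Next, check that listeners attended selectively, since 75% comprehension may be unconvincing with guessable questions. The most useful single test is cortical envelope tracking at 1 to 8 Hz, if your recording filters preserved it. The attended story should clearly win. If it doesn't, check the condition labels, then strengthen the task with harder questions after every trial.

After that, look for differences from the original analysis. Extraction of the fundamental waveform, handling of pauses and unvoiced segments, normalization and use of the complex correlation's magnitude can all matter. Ask the authors for code, audio and a sample dataset. If your code fails on their data, the implementation is at fault. If it succeeds, use their audio next, matching level and duration, with every passage in both roles.

I wouldn't add participants until those checks are done. If cortical attention is clear and your confidence interval excludes the published effect, write it up as a failed replication. If the interval includes both that effect and zero, use your observed variance to size a preregistered follow-up, with longer recordings per person.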